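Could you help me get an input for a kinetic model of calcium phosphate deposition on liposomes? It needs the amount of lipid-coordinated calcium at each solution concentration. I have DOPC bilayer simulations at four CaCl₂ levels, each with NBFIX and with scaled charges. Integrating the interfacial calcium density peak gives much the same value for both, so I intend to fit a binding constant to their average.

Replace the peak integrals with a count of ions that actually touch lipid oxygens before you fit anything. The peak includes fully hydrated calcium lying between headgroups. NBFIX can leave that peak in place while removing much of the coordination, so your constant would describe the wrong population and hide a large disagreement between models.

For every frame, count each calcium once if it lies within 0.325 nm of any phosphate or ester carbonyl oxygen, using periodic distances. Verify that this radius matches the first Ca–O radial distribution minimum in both models. Divide the mean by the total number of lipids.

Pair each value with its own bulk concentration, calculated as 55.5 M times the calcium-to-water ratio farthest from the membrane. Make sure ions exchange repeatedly, then fit the two models separately.

Choose between them using an experimental phosphatidylcholine isotherm. Expect scaled charges to run a little low and NBFIX much lower, so averaging them would carry avoidable underbinding into your deposition rates.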